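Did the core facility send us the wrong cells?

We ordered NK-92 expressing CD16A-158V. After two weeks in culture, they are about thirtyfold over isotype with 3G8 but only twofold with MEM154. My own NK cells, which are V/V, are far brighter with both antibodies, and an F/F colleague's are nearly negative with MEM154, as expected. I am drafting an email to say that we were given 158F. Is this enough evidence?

Your line is far dimmer than your own cells even with 3G8. NK-92 transfectants expressing V can barely stain with MEM154, probably because they carry so little receptor, so this does not establish F. Correctly typing two people only validates the reagent on receptor-rich cells. Ask the core for the verified construct sequence or, preferably, sequence the line's cDNA across residues 48 and 158, with parental and no-reverse-transcriptase controls. Meanwhile, call it "CD16A-positive by 3G8; residue 158 undetermined." If it reads V, your staining is no contradiction.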